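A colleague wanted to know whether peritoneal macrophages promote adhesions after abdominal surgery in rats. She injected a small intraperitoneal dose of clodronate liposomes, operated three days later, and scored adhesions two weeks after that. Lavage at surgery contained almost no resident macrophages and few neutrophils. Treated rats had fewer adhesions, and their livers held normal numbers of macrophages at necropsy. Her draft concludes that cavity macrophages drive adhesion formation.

The draft names one population, but the injection probably reached several. Liposomes leave the abdomen in lymph, enter the blood and are captured by Kupffer cells. In mice, even a dose too small to cause overt neutrophilia removes most Kupffer cells within a day. Monocytes then refill the liver, so her necropsy counts could look normal whether the original cells survived or died.

Her most useful addition is a set of treated and control rats sampled at 24 hours for lavage, liver and omentum. She should repeat that sampling at surgery and necropsy. The evidence is limited and comes from mice, so she needs to measure the loss in rats directly.

If she can validate TIM4 staining in rats, she should count all Kupffer cells first and then report the fraction expressing it. Restored totals with a lower fraction point to replacement.

To implicate the cavity specifically, she should return purified cavity macrophages to depleted rats, check where they settle, and see whether adhesions return. Until then, the draft should attribute the effect to macrophage depletion that probably spans several tissues.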